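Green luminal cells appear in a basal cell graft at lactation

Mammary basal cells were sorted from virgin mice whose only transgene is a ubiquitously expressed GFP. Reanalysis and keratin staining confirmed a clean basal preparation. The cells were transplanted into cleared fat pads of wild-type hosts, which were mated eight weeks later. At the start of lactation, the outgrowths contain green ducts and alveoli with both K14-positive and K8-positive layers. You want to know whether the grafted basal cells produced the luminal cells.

The usual approach is to read an inherited label as evidence of descent, which fails if cells can acquire the label later. That happens with K14-rtTA/TetO-Cre, which can recombine a reporter in luminal cells during pregnancy without doxycycline, even when virgin labeling is strictly basal. Although the evidence for this is limited, small luminal clones in such mice count as probable leak unless they exceed the background in never-induced animals at the same stage and parity.

Here, the donors carry only constitutive GFP and the hosts are wild type. There is no Cre to leak and no silent reporter to activate. Green cells came from the graft, so a never-induced group has no meaning and the ordinary analysis applies.

1. Confirm the GFP signal against an ungrafted host gland imaged with the same settings, since lactating tissue can autofluoresce.
2. Check in thin optical sections that GFP and K8 occupy the same cells. Basal cell processes lie close to the luminal layer and can overlap it in projections.
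3. Confirm that each outgrowth radiates from the injection site, and exclude any unlabeled host ducts left by incomplete clearing.
4. Count the fat pads with a green outgrowth containing both layers, and divide by the number injected. Examine ducts and alveoli, and report the number of hosts and independent donor preparations.
5. State the cell dose and the sort purity already measured, because the identity of the starting cells rests on that preparation.

If the imaging checks hold, conclude that the transplanted basal cells generated luminal cells. This is expected, since transplantation allows basal cells to rebuild both layers. Keep the claim to grafted cells, as the result does not show that basal cells do the same in an undisturbed gland or that pregnancy triggered the conversion.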